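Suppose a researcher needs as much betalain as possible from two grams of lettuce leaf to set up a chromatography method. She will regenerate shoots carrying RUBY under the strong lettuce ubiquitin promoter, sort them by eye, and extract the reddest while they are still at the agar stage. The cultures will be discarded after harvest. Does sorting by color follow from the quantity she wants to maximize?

Start with how the yield arises. If m is leaf mass, c is betalain per gram, and r is the fraction recovered, then pigment yield is m × c × r. Here m is fixed at two grams, and a common extraction procedure keeps r roughly constant. She can therefore raise yield by raising c. Betalain supplies the red color, so redder leaves are a sensible guide to higher c.

A seed harvest would have different terms: plants kept × fraction reaching maturity × seeds per mature plant. Selecting for color can shrink that product. Uniformly deep red lettuce primary transformants with this cassette give only a few dozen selfed seeds at most, and their survival depends on cultivar. That is when paler reserves and wild-type pollen earn their place.

Her harvest, however, takes place on agar. Neither survival in soil nor seed set enters m × c × r, so neither alters the choice. She should rank the shoots by redness and cut leaves from the darkest downward until she has two grams.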